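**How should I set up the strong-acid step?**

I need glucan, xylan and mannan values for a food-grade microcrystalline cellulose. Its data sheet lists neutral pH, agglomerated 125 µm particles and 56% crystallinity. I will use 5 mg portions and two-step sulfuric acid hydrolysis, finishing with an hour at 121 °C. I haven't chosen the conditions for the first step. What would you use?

**Best answer**

Your reagent has to work its way into compact particles, and whatever it fails to reach goes uncounted. Undamaged leaf hairs similarly look pectin-free after brief staining, probably because dye enters slowly. Some coarse celluloses survive the customary hour in acid, probably for a similar reason, and ordinary crystallinity won't warn you. You would underestimate glucan and overstate hemicellulose's share.

Ball-mill and dry the powder. Wet each portion thoroughly with 50 µL of 72% acid, and start with four hours at room temperature before adding 1.45 mL of water. This improves glucose recovery from resistant material without noticeably costing xylose or mannose. After autoclaving, look for a pellet and report recovery against dry mass, as 6–7% may still be missing.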